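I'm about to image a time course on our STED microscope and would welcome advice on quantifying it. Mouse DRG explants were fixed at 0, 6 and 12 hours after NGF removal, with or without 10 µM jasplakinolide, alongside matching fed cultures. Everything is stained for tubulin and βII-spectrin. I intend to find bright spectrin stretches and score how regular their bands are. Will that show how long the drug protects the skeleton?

Scoring bright stretches could make partial protection look complete. At this concentration, jasplakinolide keeps most bands regular but clears spectrin from some lengths of axon. Withdrawal alone scrambles the bands while sparing coverage.

Trace axons using only tubulin, staying distal because even healthy proximal axons can band poorly. At each time, report the fraction of traced length containing spectrin and, separately, the autocorrelation difference between 190 and 95 nm, with and without empty stretches. The supporting evidence is narrow, so check both drug-induced gaps and your sampling zone in the fed cultures.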